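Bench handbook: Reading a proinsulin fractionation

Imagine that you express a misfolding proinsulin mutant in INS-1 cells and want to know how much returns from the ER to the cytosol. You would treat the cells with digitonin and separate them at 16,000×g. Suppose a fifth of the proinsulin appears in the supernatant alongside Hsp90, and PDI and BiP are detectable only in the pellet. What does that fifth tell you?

Read the fifth as an upper bound on free proinsulin extracted, and clear the supernatant before calling any of it cytosolic.

1. Set aside some of the 16,000×g supernatant for comparison. Small membranes pellet poorly at that speed and can carry proinsulin that never crossed a membrane. Absent PDI and BiP argue against ER rupture, but do not exclude such carriers.
2. Centrifuge the remainder at 100,000×g for 30 minutes at 4°C, saving both fractions. This takes out the small membranes, whether they are transport vesicles or fragments made during handling.
3. Run equal cell equivalents and detect proinsulin, Hsp90, PDI, BiP and ERGIC-53. The last can show membranes that the usual panel overlooks. Of the four markers, only Hsp90 should remain in the final supernatant.
4. Compare proinsulin before and after clearing, because the loss cannot be predicted for this cargo. Whatever pellets could be enclosed, surface-bound or in large complexes.

If the band holds while ERGIC-53 disappears, accept the fifth as soluble extracted protein. If it drops appreciably, report the cleared value instead.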